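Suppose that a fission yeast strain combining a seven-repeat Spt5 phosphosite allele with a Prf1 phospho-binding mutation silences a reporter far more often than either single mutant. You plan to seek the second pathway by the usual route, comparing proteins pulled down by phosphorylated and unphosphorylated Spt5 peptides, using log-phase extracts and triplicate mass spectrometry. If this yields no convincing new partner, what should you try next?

Model answer. The search rests on a genetic inference drawn from an allele that differs from wild type in more than the intended way. When an accompanying change weakens a system's tolerance, defects in a single pathway can reinforce each other. The resulting synergy then sends investigators after a second route that need not exist.

The accompanying change here is the reduction from eighteen repeats to seven. With this pair of mutations, strong synergy appears on the short array, while the native array supports a shared pathway. An empty pull-down proves little, but gentler washes or deeper spectrometry would pursue a phosphosite reader for which the cross gave no sound evidence.

The next experiment should be genetic. A shortened array is an additional mutation that can replace epistasis with synergy, even when its own control is normal and the phosphosite mutant alone is unaffected by length. Install a synthetic array with all eighteen repeats substituted at the endogenous locus, and score the eight combinations of length, phosphosite and Prf1 genotype in biological replicates. Synergy confined to seven repeats means that length buffers the combined defect. Resume looking for a separate phosphosite pathway only if the eighteen-repeat double mutant supports one.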